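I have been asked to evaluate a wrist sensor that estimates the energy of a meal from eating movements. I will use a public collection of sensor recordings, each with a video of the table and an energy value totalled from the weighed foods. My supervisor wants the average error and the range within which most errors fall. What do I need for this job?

If I score straight away, I could blame the sensor for mistakes in the food records. One hugely overstated portion of rice would carry into the meal total and look like severe underestimation.

Would a handful matter? With k of n meals overstated by a large amount E, mean absolute error grows by roughly kE/n, but residual variance grows by roughly kE²/n. The range my supervisor wants is therefore the more exposed figure. In Nutrition5k, a photo benchmark that also sums ingredients, bad weights in fewer than one test dish in a hundred stretch the energy agreement limits as much as tenfold. The arithmetic carries over to my collection, though it doesn't tell me whether I have any such records.

To find out, I'll keep the sensor output closed while I look for impossible totals, odd food weights and foods that don't add up to the meal mass. Where the video supports it, I'll fix gross errors and recalculate energy. Then I'll score one unchanged set of predictions against both versions and hand over both results, with the number of meals edited.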